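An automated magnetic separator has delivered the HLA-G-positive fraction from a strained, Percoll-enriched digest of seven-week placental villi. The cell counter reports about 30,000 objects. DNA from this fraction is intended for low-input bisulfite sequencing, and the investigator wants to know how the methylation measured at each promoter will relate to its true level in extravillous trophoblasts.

Methylation measurements average over genomes, so each object counts in proportion to its DNA. Selection can also retain weakly HLA-G-positive syncytial fragments containing many nuclei. If their frequency is p and each carries n cells' worth of DNA, they contribute pn/(pn + 1 − p). Assuming p = 0.05 and n = 10 gives roughly one third.

Reducing p is therefore essential. Identify multinucleated bodies by Hoechst microscopy, collect the smaller, mononucleated cells by micropipette and recheck them before extraction. Carryover rates are poorly established, so count each batch.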